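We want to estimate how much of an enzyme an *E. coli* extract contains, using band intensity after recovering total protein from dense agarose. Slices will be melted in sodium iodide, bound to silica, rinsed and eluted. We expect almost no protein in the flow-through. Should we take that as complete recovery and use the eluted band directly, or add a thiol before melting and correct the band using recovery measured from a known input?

Let A be the enzyme applied, b the fraction retained through rinsing, and e the fraction subsequently released. The eluted amount is E = Abe. Empty waste suggests b is near one but says nothing about e. Without reductant, recovery is poor, probably through low e, so E underestimates A.

Take the second option. Dissolve in 5 M NaI and 1 M NaCl with 1% DTT, which substantially raises yield, rinse with absolute ethanol, and elute with SDS. Measure recovery R for a known amount of that enzyme processed identically in extract, and report A = E/R.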